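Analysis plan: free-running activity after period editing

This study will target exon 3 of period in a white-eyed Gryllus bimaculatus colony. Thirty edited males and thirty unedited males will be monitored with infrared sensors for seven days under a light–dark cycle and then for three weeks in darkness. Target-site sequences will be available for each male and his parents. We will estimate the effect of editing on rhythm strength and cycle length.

Eligibility will require two intact copies in founders, outcross mates and controls. A natural null deletion exists in one white-eyed colony and may be present in ours. Homozygotes mimic PCR failure and, as controls, would reduce the estimated effect. Heterozygotes are expected to sequence as wild type.

Uninjected animals will qualify through two target alleles, or through verified gene-wide sequence and dosage in themselves or both parents. All others will undergo replicate leg-DNA qPCR for exon 2 relative to a single-copy autosomal locus. An uninjected animal with two exon 2 alleles will define a ratio of 1. Because assay accuracy is not established here, local validation will precede screening.

Ratios near 1 will pass, and ambiguous runs or those with failed controls will be repeated. Values near 0.5 or zero will lead to exclusion if exon 3 confirms them. These calls will indicate exon loss without assigning a cause to any rhythm.

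Should the deletion appear, our initial remedy will be to rebreed from two-copy animals. We will recheck offspring and apparent edited homozygotes before assigning analysis groups.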